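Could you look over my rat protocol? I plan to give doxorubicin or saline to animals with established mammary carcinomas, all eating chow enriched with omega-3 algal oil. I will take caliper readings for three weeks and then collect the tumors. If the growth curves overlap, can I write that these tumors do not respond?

Look inside them first. In fish-oil-fed nude mice with established FaDu carcinomas, the enzyme inhibitor 10,12-tricosadiynoic acid leaves fewer non-necrotic cancer cells in sections, yet calipers detect no change. If your rats behave similarly, overlapping curves would conceal a response.

Weigh, open, drain and reweigh each tumor before fixation. Score one whole hematoxylin and eosin section blind for cancer cell density and viable cancer area over total tissue area, counting necrosis but omitting tears. Confirm differences in intact sections with pan-keratin staining at several depths. Keep size if fluid and both scores match between groups. Otherwise, report viable cancer content too.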